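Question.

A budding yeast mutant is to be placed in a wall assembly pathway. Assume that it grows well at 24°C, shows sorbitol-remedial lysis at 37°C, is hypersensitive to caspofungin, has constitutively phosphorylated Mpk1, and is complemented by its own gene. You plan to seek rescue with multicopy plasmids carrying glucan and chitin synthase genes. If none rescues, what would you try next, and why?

Model answer. I would re-examine the premise, which comes from several observations funnelled through a single step. Evidence of that kind is less independent than it looks, because one complication at that step affects it all. In mouse sections, antibodies against two parts of a repeat protein can both stain negative although extracts contain it. Both need an accessible target, and the protein's shape possibly denies them one.

Here everything passes through stress on the wall, which rises with either weakness or pressure. Yeast unable to release glycerol develop excess turgor and show this entire set of phenotypes, although their walls appear fortified. Complementation identifies the gene but not its process, so I might be searching the wrong pathway.

Before trying more plasmids, I would do three things. I would compare mutant and wild-type lysis in water containing 150 µg/ml Zymolyase 20T, with no-enzyme controls for osmotic shock. I would assay glycerol in unstressed cells, including fps1Δ as a strain known to retain it. Finally, I would delete both GPD1 and GPD2 and retest all three phenotypes. Slower lysis, elevated glycerol and suppression together would point to glycerol homeostasis, whereas the opposite results would justify continuing with wall assembly.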